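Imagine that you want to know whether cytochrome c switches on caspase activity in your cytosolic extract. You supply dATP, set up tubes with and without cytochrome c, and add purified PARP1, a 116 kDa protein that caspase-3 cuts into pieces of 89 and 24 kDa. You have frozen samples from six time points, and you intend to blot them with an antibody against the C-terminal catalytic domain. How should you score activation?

The sizes of those pieces are what an experienced biochemist looks at first. A drop from 116 to 89 kDa is easy to resolve on an ordinary SDS gel, and the larger piece contains the domain your antibody recognizes. Each cut therefore moves signal out of one band and into another.

Why check? Some proteases take only a couple of kilodaltons off a floppy tail. The shortened protein then runs almost where it did before and still binds the antibody, while the peptide escapes notice. For such a reaction, you would put a dye on the tip of the tail and use a gel that holds tiny peptides. Caspase cleavage of PARP1 gives large, well-separated fragments, so that effort would gain you nothing here.

Go ahead with your western. Keep the exposure within the linear range, measure both bands, and plot the 89 kDa signal as a fraction of their sum against time. Include a tube with a caspase inhibitor when you repeat the experiment. If the fragment builds up faster with cytochrome c, and the inhibitor blocks it, you can conclude that cytochrome c promotes caspase activity.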